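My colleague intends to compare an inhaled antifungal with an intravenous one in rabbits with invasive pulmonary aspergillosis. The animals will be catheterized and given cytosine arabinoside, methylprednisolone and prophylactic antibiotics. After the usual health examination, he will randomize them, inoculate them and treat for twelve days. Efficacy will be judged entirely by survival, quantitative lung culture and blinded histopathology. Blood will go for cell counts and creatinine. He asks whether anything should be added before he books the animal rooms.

Some rabbits on this regimen have a serum galactomannan index above 3 before inoculation, and it remains flat afterward. This is known only from anecdote, and the readings are probably false positives, but they make a galactomannan response impossible to interpret. When that marker is the endpoint, it is worth testing on arrival and after preparation, and holding inoculation until the results are in.

Here, efficacy rests on survival, culture and histopathology. None of these is calculated from serum galactomannan, and the blood tests he plans do not involve it either. A rabbit with a high, flat index would still supply a survival time, a colony count and a lung section that could be read in the normal way. Screening would add assays and might lead him to discard usable animals without protecting any of his outcomes.

He therefore needs no galactomannan baselines and no reserves on that account. He should book the rooms, randomize after the health examination, and compare the two treatments as planned.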